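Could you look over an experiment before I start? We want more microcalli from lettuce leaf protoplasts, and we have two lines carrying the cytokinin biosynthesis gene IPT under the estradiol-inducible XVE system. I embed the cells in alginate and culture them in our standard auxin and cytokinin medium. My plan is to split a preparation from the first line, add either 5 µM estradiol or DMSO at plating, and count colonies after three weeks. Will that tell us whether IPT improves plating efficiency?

Add the untransformed parent cultivar, and give it every treatment the line gets. XVE can express a gene without estradiol, and a little extra cytokinin may be all these cells need. Your DMSO wells could already have the full benefit, while 5 µM pushes past the optimum. You would then call a useful gene inactive or harmful.

1. Watch a pilot culture daily and note when divisions begin. Use two induction times, one at plating and one just before those divisions, since the later treatment can work better.
2. Isolate parent and transgenic protoplasts side by side. Embed them at equal density and keep your usual hormones.
3. Leave one well of each genotype untreated. At each induction time, give separate wells vehicle, 0.1, 1, or 5 µM estradiol, all at 0.1% DMSO. That makes 18 wells. If cells are scarce, omit 5 µM first.
4. At three weeks, divide microcalli by protoplasts plated.
5. Run three independent isolations. Average any subsamples within wells, and treat isolation as a block.
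6. As your main analysis, compare line with parent under each identical treatment, including untreated and vehicle, and correct for multiple tests. An interaction test alone would miss a gain shared across doses. Use comparisons within the line to choose dose and day.
7. Measure IPT transcript by RT-qPCR in parent, uninduced, and induced cultures. Plot efficiency against expression, counting the uninduced line as a possible low dose.

If the uninduced line beats the parent and estradiol only lowers its yield, the leak may already reach the optimum. Insertion site or cell quality could also explain the gain, so check your second line and see whether a little extra cytokinin mimics it in the parent.

The evidence for this design is narrow and comes from Arabidopsis, so let your own dose series set the conditions for lettuce.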